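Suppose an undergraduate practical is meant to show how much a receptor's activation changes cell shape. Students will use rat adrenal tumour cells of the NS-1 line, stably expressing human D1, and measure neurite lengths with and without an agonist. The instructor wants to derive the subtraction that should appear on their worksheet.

Simply subtracting vehicle from agonist would understate receptor-driven growth, because the cells' own dopamine already activates D1.

Let B be unstimulated length, E the growth from that dopamine, and T the length with agonist. Students want T − B. Vehicle wells measure B + E, so their subtraction yields T − B − E.

Reserpine shrinks E by depleting dopamine, while an added agonist still works. Give both groups 10 µM reserpine, add 10 µM SKF81297 to one, and measure at 48 hours. The worksheet should subtract reserpine alone from reserpine plus agonist.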